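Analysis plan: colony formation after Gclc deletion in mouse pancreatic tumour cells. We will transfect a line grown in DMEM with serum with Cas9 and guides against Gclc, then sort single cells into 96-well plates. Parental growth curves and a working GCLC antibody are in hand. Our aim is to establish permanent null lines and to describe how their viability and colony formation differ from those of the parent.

The usual approach would be to protect the clones with a ferroptosis inhibitor, since GPX4 uses glutathione (GSH), or to supply GSH ethyl ester. However, GCLC-null pancreatic cancer cells die largely by apoptosis, so ferroptosis protection misses the main cause of death. The ester cannot be assumed to refill their GSH pool. We will therefore proceed as follows.

1. The medium will contain **3 mM plain reduced GSH and 100 µM β-mercaptoethanol**. We will dissolve GSH freshly in water, allowing 0.92 mg per mL of medium, and dilute 55 mM β-mercaptoethanol stock 1:550.
2. Both will be present from sorting through expansion and routine culture. As untested precautions, we will start at transfection and refresh every two to three days. A healthy pool will not justify withdrawal, because wild-type neighbours partly rescue knockouts.
3. We will retain small, late colonies, since even supplemented knockouts grow poorly.
4. Sequencing and immunoblotting will establish genotype. Intracellular GSH should remain depleted, so that reading alone will not decide the medium.
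5. Colony formation will be the primary endpoint. We will seed 1,000–3,000 cells per 60 mm dish and score at days 10 and 17, comparing any alternative medium with the combination. GSH alone can sustain a few days of growth yet yield almost no colonies.
6. We will withdraw the supplements and follow viability and BODIPY C11 oxidation for 96 hours. The arms will be no addition, the combination, 10 µM vitamin E and 20 µM Q-VD-OPh, alongside a ferroptosis-positive control. We expect full survival with the combination, partial rescue with Q-VD-OPh and none with vitamin E.

The evidence covers few lines, other laboratories report mixed results, and the doses are not established optima. Step 6 therefore tests the explanation in our mouse cells. If lipid peroxides rise and vitamin E rescues, we will add ferroptosis protection.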